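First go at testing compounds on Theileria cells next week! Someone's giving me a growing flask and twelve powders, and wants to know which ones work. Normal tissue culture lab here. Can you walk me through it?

I'd test all twelve at 1 and 10 µM for 72 hours, counting parasites and measuring host growth with resazurin. You need both, because cells can keep dividing despite losing much of their parasite load.

1. Ask for the donor's medium recipe, handling rules, some buparvaquone as your positive control, a lesson in recognising schizonts, and ideally an uninfected bovine line.
2. Keep the cells growing, usually in RPMI with 10% FBS at 37°C and 5% CO2, splitting every two to three days. Freeze backups early.
3. Dissolve the powders at 10 mM in DMSO, unless told otherwise, and freeze aliquots.
4. Seed 5,000 cells in 50 µL per well in two matching sets of 96-well plates, mixing often because they settle. Fill the outer wells with PBS.
5. Add 50 µL of compound in medium at twice the final concentration, in triplicate, keeping final DMSO at 0.1%. Give every plate DMSO controls, cell-free blanks and 150 nM buparvaquone.
6. After 72 hours, check for crystals, add resazurin to about 50 µM in one set, and read fluorescence at 560/590 nm two to four hours later.
7. Subtract blanks and compare with DMSO. Buparvaquone should cut the signal by well over half. If it doesn't, try fewer cells.
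8. From the other set, make Giemsa-stained cytospins or smears of every condition and count parasite nuclei in at least 50 cells each.

Repeat on two other days. Take anything that lowers nuclei per cell by more than three standard deviations of the DMSO wells, even with normal growth, to an eight-point dilution series on infected and uninfected cells. Favour compounds with tenfold selectivity for the parasite over uninfected cells.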